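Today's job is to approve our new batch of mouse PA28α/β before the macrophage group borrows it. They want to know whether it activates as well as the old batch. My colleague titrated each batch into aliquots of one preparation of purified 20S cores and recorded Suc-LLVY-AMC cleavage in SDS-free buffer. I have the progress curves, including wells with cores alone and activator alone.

I hesitated because macrophages can lose PA28 with little change in gradient activity, possibly because 19S-capped particles supply most of the signal. Detecting PA28 or LMP7 loss in those cells takes blots for both, with knockout checks because findings vary among labs.

These wells, however, contain purified 20S, which PA28 strongly stimulates, and the cores are identical throughout. Cleavage is the right readout. I will take initial slopes, subtract the activator-only background, divide by the core-only rate, and compare the two titration curves.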